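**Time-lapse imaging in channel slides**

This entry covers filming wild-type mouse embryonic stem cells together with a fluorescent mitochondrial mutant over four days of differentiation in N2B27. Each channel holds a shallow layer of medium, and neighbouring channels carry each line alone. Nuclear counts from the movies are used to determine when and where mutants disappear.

1. Load about 20,000 total cells/cm² in every channel. Fuller fields show more contacts, but crowding shields mutants.
2. Exchange a fixed volume at least daily, with proline near 0.2 mM. Proline enables killing by silencing the mutants' protective stress response, and shallow channels may run short.
3. Include twofold lower and higher loadings, because experience elsewhere is mixed and your slides need their own check.
4. Keep the loading with healthy controls and the greatest day-four value of 1 − (mutant fold growth together / alone). If deaths are scarce, load fewer cells first, since that eases nutrient demand.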